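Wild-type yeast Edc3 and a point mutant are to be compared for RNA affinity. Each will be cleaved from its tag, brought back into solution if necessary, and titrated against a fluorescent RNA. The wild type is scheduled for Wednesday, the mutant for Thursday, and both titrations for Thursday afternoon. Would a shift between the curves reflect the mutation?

Each curve depends on the concentration of soluble, active Edc3, so unequal recovery can mimic altered affinity. Edc3 condenses even at submicromolar levels, and its condensates resist NaCl and glycerol within the range screened. Arginine dissolves them, but less readily at 24 hours than at one, so this schedule could disadvantage the wild type.

It follows that both need equally early treatment. Titrate arginine beside salt and glycerol about an hour after condensation. Spin, quantify the supernatants, and check binding against never-condensed protein with identical additives. Compare affinities at the lowest shared arginine concentration that recovers both in active form.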